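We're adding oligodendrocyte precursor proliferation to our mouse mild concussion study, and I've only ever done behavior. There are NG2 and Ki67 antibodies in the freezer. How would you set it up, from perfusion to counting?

I'd stain free-floating sections for NG2, Ki67 and the microglial marker Iba1, and compare injured mice with time-matched shams, starting with six to eight per group at three days, plus seven days if possible. First check that the antibodies come from different hosts. If both of yours are rabbit, buy rat anti-Ki67 or replace NG2 with goat anti-PDGFRα.

Perfuse with about 20 mL of cold PBS, then 30 mL of 4% paraformaldehyde at 5 mL/min. Postfix for just two to four hours, since overfixation weakens NG2. Sink in 30% sucrose, freeze, and cut 30 µm coronal sections into six series.

Block for an hour in 5% donkey serum with 0.1% Triton. Apply primaries overnight at 4 °C, starting around 1:250, then secondaries at 1:500 for two hours, and DAPI, washing three times after each. Practice on a spare brain, using the subventricular zone as your Ki67 positive control. If it's weak, try pH 6 citrate at 80 °C for 20 minutes, checking that NG2 survives.

Take confocal stacks of corpus callosum and cortex in four matched sections per mouse. Count blind, reporting precursor density and percentage Ki67 positive, with each mouse as one data point. Exclude vessel-hugging pericytes, and tally Iba1+ cells separately in both groups. Dividing microglia can label for NG2 and stay branched, so they may inflate precursor counts even after a mild injury. You can skip Iba1 if you identify precursors with PDGFRα and Olig2.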